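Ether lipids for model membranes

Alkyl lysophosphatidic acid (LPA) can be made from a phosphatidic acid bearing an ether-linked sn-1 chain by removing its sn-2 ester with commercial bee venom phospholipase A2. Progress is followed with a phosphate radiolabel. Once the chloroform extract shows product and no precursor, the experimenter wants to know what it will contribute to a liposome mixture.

A phosphate label cannot reveal lipids that have lost their phosphate. The enzyme preparation may convert some product to alkylglycerol, lowering the yield and adding an unseen membrane component alongside the fatty acid. Phosphatase contamination is suspected but unproven, and its extent must be checked locally. Clear the aqueous layer of LPA with butanol, count the remaining phosphate, subtract an enzyme-free blank and divide by input counts. Also look for alkylglycerol by neutral-lipid TLC with primuline. Unless both are negligible, purify the LPA. Measure it by phosphate assay before mixing liposomes.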